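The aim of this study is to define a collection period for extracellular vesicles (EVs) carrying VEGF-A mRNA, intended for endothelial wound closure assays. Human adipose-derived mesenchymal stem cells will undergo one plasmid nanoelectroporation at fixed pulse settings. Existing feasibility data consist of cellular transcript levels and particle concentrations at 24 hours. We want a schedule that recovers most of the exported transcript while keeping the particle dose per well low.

The contents of conditioned medium arise from two processes, vesicle release and mRNA loading, which follow different schedules after poration. Release tends to be greatest near 12 hours and elevated until about 20. EV mRNA can reach its maximum near 8 hours, with no detectable delay behind cellular mRNA, and then decline quickly despite continued expression. A 24-hour sample blends rich early vesicles with poor late ones, so our existing data cannot locate the window.

**Sampling.** We will recover and replenish the medium in eight consecutive 4-hour intervals beginning at poration. No recovery medium will be discarded. Untreated and buffer-porated cultures will distinguish baseline release from release caused by the pulse.

**Measurement.** Small EVs will be separated by size exclusion and counted. Their RNA will be treated with DNase and quantified by RT-qPCR against synthetic VEGF-A mRNA. Particles, N, and copies, M, will both be scaled to the whole fraction. Early high values will be retained unless controls lacking reverse transcriptase indicate DNA carryover.

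**Primary analysis.** For each independent poration, we will plot M, N and M/N by interval. At every candidate end time, we will compute cumulative yield, ΣM, and pooled loading, ΣM/ΣN. We will not average the interval ratios, since fractions contain unequal numbers of particles.

**Decision.** Collection will end before the intervals that supply substantial particles with little transcript. Our provisional choice is 0–16 hours, with 8-hour and 12-hour stops assessed for higher loading. Persistent cellular expression will not justify an extension.

**Confirmation and limits.** The selected pool must contain full-length transcript and direct VEGF-A production in recipient cells. The expected timings have a small evidence base, so our measurements will take precedence. Peaks falling in the same interval will not be taken to exclude a lag shorter than 4 hours.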